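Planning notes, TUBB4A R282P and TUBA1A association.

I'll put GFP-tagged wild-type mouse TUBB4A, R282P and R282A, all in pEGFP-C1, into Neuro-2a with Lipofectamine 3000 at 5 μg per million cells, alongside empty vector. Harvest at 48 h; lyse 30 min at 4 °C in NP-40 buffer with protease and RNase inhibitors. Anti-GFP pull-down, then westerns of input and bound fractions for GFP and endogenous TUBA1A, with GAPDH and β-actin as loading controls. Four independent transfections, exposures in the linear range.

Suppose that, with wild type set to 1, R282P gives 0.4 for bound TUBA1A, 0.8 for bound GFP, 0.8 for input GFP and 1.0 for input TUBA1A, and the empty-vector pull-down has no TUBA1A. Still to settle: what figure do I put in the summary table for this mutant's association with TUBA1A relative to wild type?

If the figure in your table turned out to be wrong, the first place I'd look is protein amount, since less mutant bait brings down less partner even with unchanged binding. Your measurements size this directly. Input TUBA1A is unchanged, and the mutant is at 0.8 in both input and bound GFP, so it is captured as efficiently as wild type. Unchanged association would give 0.8 for bound TUBA1A. To explain your 0.4, bound bait would have to be half what you measured, which is unlikely with linear exposures. Background from the beads, GFP or antibody heavy chain near 50 kDa is covered by the clean empty-vector lane.

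The step your controls can't see is what happens during lysis and washing. Cold NP-40 buffer depolymerises most microtubules, so you mainly recover soluble α/β heterodimers. Those are tightly associated and normally survive a cold pull-down. A weakened mutant dimer could lose some partner in the washes, or some mutant protein could have failed to fold and pair in the cell. Either would be a real defect of the mutant under matched conditions, so it affects the explanation more than the ratio. To mislead you outright, the mutant would have to pair normally in cells yet fall apart selectively in a mild buffer, and nothing here suggests that.

I'd enter 0.5 relative to wild type, from 0.4 bound TUBA1A divided by 0.8 bound GFP. Don't divide again by input GFP, because that would correct for the lower expression twice. Calculate the ratio within each of the four transfections and report the mean and spread, labelled as TUBA1A co-immunoprecipitated per unit of GFP-TUBB4A. It means that R282P carries about half as much TUBA1A as wild type, which is not a measurement of binding affinity or of incorporation into microtubules.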